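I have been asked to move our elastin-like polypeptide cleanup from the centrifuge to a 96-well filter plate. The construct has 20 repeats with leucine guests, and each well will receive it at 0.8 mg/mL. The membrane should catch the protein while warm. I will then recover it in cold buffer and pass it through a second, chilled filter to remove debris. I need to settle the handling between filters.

Ordinarily I would just mix with cold buffer, but short, hydrophobic ELPs can stay clumped well below their assembly temperature. The second filter could then trap my product, just as a cold spin would pellet it. I will load below 0.4 mg/mL, keep the warm capture brief, chill immediately, and bath sonicate the recovered suspension on ice for an initial 30 minutes before filtering. This behavior is not seen consistently across labs, so I will first run retained material and filtrate from a few wells on a gel.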